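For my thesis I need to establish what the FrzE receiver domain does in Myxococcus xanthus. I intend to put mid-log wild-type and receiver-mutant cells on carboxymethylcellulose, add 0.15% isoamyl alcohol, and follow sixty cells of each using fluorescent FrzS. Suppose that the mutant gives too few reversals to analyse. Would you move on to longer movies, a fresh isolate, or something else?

Before collecting more of the same, consider that your only dose is one at which the normal pathway is already flat out. A condition that suits a regulated system can be far too strong for one missing a regulator. When the output is repeated switching, the excess may show up as silence.

In your design, 0.15% takes wild type to its plateau, and the receiver is the inhibitor that the mutant must do without. Longer movies or another isolate would confirm the low rate, and leave you more confident in the mistaken idea that reversals require this domain.

The mutant's phenotype changes sign with dose. It reverses more than wild type up to around 0.075%, and above that it all but stops, probably from over-signaling. So go downward. Try 0, 0.03, 0.06, 0.075, 0.09 and 0.15%, with a kinase null beside both strains. The crossover may shift in your hands, so find it and compare the strains on either side.

Then test the explanation by turning the pathway down genetically. Delete frzZ, which encodes an amplifier, in both backgrounds. If the receiver mutant were starved of signal, this would offer no help. Expect instead that the double mutant will resume reversing at 0.15%, at about the moderate rate of the strain lacking only FrzZ, and present that rescue alongside your dose curves.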